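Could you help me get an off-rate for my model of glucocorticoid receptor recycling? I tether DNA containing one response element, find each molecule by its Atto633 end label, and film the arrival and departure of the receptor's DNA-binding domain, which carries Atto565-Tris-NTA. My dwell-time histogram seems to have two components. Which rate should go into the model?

The usual first move is to subtract off-DNA background and fit two exponentials. However, Atto565-Tris-NTA reportedly sticks to Atto633, so either component could include false events located exactly on DNA. Bleaching leaves dye remnants attached.

Remake the template with a unique restriction site about six bases from the labeled primer's 5′ end. Map positions, digest off the dye, wash, and exclude spots still glowing. Only then add protein and fit dwells at the saved positions.

The evidence is only qualitative, so compare cut and uncut element-free DNA with labeled protein and with free label.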